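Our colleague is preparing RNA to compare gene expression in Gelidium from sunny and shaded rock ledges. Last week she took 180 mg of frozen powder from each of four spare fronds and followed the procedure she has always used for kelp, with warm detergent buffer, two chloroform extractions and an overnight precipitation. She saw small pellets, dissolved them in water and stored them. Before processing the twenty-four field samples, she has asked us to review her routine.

Switch to rapid guanidine lysis and a silica column before touching the field samples. For an agar-producing red like Gelidium, expect at least about four times the RNA that CTAB/LiCl provides, and usually less degradation.

Her routine suits kelp, where phenolics and viscous alginate are thought to defeat columns. Gelidium is also full of polysaccharide, but that alone does not justify the same treatment. It carries fewer interfering compounds, so the long handling and precipitation probably just cost her RNA. Buying a specialist polysaccharide kit or adding phenol is unlikely to help.

She can use a standard plant RNA kit. The powder should go into guanidine buffer while frozen and be vortexed immediately. She should then pellet the debris, mix the clear liquid with ethanol, bind, wash, elute and treat with DNase.

Support for this choice comes from only a few seaweeds, and season may matter. She should therefore run both procedures in triplicate on one batch of spare powder. Among those yielding enough, she should choose on integrity, seeking a 28S/18S ratio of at least 1.0.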